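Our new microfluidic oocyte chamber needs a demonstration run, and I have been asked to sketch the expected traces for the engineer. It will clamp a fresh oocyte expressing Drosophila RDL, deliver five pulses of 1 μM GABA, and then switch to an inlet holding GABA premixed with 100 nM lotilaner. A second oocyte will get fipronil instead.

I nearly drew two declining series, with lotilaner merely slower. But an allosteric antagonist can potentiate on first contact, and this chamber still brings drug and low GABA to unexposed receptors together. I will draw lotilaner's first peak near 130% of the last control and subsequent peaks near 70%, with fipronil below control throughout. Otherwise the engineer might blame a valve for the rise.

The evidence is slim, so we will examine each pulse separately and send the inactive enantiomer through that inlet beforehand, expecting responses within about 10% of control.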